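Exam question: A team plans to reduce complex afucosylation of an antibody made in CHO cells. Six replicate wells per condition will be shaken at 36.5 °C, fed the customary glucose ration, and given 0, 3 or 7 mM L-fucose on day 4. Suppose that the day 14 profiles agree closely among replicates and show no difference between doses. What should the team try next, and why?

Model answer: All the treatments share one limitation, which is that the test nutrient is a sliver of the total supply of its kind. Where this is so, a usable precursor may produce no visible change. Competition from the dominant nutrient is a possible explanation, but so are too little material and too brief an exposure. Here glucose dominates, and calling fucose ineffective could be a false negative. Close replicates establish only that the result is repeatable.

The team should record fucose as inactive under that regimen and retest it as a proportion of fed sugar, because substitution can succeed after a bolus fails. From day 4, each sugar feed should have 8, 17, 33 or 67% of its glucose mass exchanged for fucose, alongside glucose-only controls. Since laboratories do not all find a benefit, this needs verifying in their cells. Wells given equal fucose on the same days with full glucose should show whether removing glucose matters.

They should monitor residual glucose, and subtract high-mannose from total afucosylated glycans before normalizing, as fucose can lower both. They should then choose the lowest useful fraction with acceptable titer, probably near the middle of the range, and confirm it in pH-controlled bioreactors.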